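It seems safe to blame a silenced gene when tissue lacking its product redirects nearby cells. Yet in jellyfish embryos, a transplant that sits poorly can do this whichever gene is silenced, probably by pulling on its neighbours or adhering differently. An intervention carries effects besides its intended one, and repetition reproduces those too.

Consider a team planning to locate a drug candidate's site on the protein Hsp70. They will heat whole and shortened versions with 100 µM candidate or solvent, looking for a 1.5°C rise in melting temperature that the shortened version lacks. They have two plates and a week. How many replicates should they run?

No number suffices while the reference receives only solvent, because incidental effects remain in the difference. The candidate is the transplant here, and loose sticking, probably to oily protein surfaces, is the unintended tug. Extra wells could simply make a false site look precise.

Even a detergent can cause a small rise that disappears with a domain. Laboratories differ on this, and detergents can also cause falls, so the team should measure the effect themselves. They might start with triplicates, including the detergent CHAPS at 100 µM on every version, and let the scatter set the final number. The remaining days belong to an independent binding assay, which must level off at a plausible number of molecules per protein before any site is named.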